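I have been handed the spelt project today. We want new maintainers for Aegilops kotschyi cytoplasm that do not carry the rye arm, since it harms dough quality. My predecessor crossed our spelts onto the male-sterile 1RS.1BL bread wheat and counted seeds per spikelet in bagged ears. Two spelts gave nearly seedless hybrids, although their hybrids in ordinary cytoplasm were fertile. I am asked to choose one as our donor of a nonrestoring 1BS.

What I need is an arm that keeps failing to restore as I move it between backgrounds, and one seedless generation cannot establish that. In this cytoplasm, an almost sterile F1 can carry a perfectly good Rf(multi) that shows itself after a backcross, at the same dose. I could end up building a "sterile" line that sheds pollen. The ordinary-cytoplasm hybrids are no reassurance, as they never needed a restorer.

So I will put 1RS.1BL maintainer pollen on both seedless hybrids and genotype the offspring. Roughly half should pair the spelt 1B with 1RS.1BL. I will bag those and count each plant's seeds per spikelet next to a known one-copy restorer, our sterile line and ordinary-cytoplasm controls.

If they reach the one-copy level of around two, that spelt restores and is no use as a donor. I think this is likely, though the evidence is slim and may not extend to our spelts. If they remain seedless, I will backcross again and try a second tester. Only then will I choose.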